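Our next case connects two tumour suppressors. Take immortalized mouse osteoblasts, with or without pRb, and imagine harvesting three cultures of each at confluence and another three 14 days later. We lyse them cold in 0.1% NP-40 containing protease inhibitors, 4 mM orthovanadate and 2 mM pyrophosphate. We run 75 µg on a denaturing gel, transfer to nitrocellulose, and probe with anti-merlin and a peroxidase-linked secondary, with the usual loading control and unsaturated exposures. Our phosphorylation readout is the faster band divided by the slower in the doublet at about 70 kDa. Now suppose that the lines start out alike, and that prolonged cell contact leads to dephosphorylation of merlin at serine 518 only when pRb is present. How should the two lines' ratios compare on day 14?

Merlin phosphorylated at serine 518 runs in the slower band, so I expect dephosphorylation to raise the faster-to-slower ratio. Loading and total merlin abundance cancel within a lane, and two nearly identical proteins should transfer alike. Any fixed antibody preference would affect both lines equally. What might not cancel?

Extraction is my main candidate. A mild 0.1% NP-40 lysis can leave junctional and cytoskeletal merlin behind if the lysate is cleared, and cells with pRb may build more mature junctions over 14 days. They could therefore lose more of their dephosphorylated merlin to the pellet, which a soluble loading control wouldn't reveal. How much would that take? If, for illustration, the true ratio rose from one to three, recovery of the fast form relative to the slow would have to be threefold worse in the pRb line to erase the difference. Some loss is plausible, but merlin also has a soluble pool, and dephosphorylation depletes the slow band wherever the product ends up. I think a smaller difference is more likely than an abolished or reversed one. A parallel lysis directly in SDS would be useful if the exact magnitude mattered.

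I also consider dephosphorylation after lysis, since the lines might differ in phosphatase activity. Orthovanadate mainly targets tyrosine phosphatases, but pyrophosphate inhibits serine/threonine phosphatases, and the lysate is cold. Erasing the contrast would require extensive conversion in the pRb-deficient extract, which is unlikely with prompt handling. Extra activity in the pRb-containing extract would only reinforce the expected direction.

On day 14, I therefore expect the faster-to-slower ratio to be higher in the cells with pRb. Their ratio should have risen from its value at confluence, while that of the pRb-deficient cells should stay near the shared starting value.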